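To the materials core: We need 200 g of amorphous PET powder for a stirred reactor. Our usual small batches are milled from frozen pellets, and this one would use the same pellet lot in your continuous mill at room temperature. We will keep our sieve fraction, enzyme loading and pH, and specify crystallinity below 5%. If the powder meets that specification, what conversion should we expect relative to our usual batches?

You would be changing a process while keeping its old acceptance test. That works only if the test responds to everything important that the new process might alter. Otherwise two batches can pass equally well and behave quite differently.

Crystallinity leaves such a gap. Uncooled grinding can convert PET's mobile amorphous fraction into a rigid amorphous fraction that enzymes attack less readily, probably through frictional heat, without creating measurable crystals. Conversion could be lower, possibly by about half, although the evidence for that size is thin and particle size may contribute. You could easily blame the shortfall on the reactor.

We suggest pre-freezing in liquid nitrogen, milling cold, and rewriting the specification. Send unground pellets so that we can compare first-heating calorimetry scans in triplicate. The height of the heat-capacity step at the glass transition, divided by 0.405 J/(g·K), gives the mobile fraction. What remains after subtracting this and crystallinity is rigid. Require the powder to match the pellets within three percentage points for crystallinity and five for each amorphous fraction, treating these as unvalidated starting limits to refine from replicate scatter.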